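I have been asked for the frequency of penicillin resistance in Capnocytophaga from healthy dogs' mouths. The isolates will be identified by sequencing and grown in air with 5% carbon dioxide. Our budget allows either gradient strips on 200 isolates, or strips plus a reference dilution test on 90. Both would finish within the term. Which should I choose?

Misidentifying these awkward organisms would worry most people, but sequencing covers that.

The larger design buys numbers while relying wholly on one unverified measurement. Numbers shrink random error and leave a consistent lean untouched. If the strips lean low, my 200 isolates would give an impressively precise understatement of resistance in dogs.

Under anaerobic incubation, strips can indeed read penicillin minimum inhibitory concentrations too low in Capnocytophaga, as in fastidious anaerobes, so those rates are probably underestimates. My atmosphere differs, and with the cause unknown I can only suspect that the error carries over.

I will take the 90 and test every one both ways, particularly those that look susceptible, with control strains and a shared breakpoint. I will divide the false-susceptible results by the number resistant on the reference test, looking for at most 3%. If hardly any are resistant, the strips remain unproven, but I will still have a reference rate to report.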